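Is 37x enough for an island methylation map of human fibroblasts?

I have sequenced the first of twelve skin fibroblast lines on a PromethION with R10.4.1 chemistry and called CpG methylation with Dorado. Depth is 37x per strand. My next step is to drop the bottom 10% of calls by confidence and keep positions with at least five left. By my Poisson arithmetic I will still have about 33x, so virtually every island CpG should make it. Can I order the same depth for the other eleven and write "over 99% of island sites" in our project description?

Accepted answer

Check your first line before writing that, because you could be missing about one island CpG in ten. Your 33x average is fine, but the Poisson step assumes that rejected calls are scattered at random. They actually bunch up at certain CpGs, most likely ones that confuse the caller on almost every pass. Such a site can have dozens of reads and only two usable calls. Plugging in a worse average failure rate won't describe it, and buying more depth may not save it.

If you had no data, I'd say to budget 10% of island sites plus normal coverage gaps. That is a rough figure with a narrow basis, though, and you can get your own.

Set the cutoff once for the entire genome. Export N (all calls) and V (passing calls) for each CpG, keeping or merging strands just as you eventually will. Start from the reference CpG list so that positions with no passing calls stay in your table.

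Now for the important bit. Count island sites having N ≥ 5 but V < 5, and divide by all island sites. Quote the N < 5 sites as a separate number. Repeat across GC-content bins and for CpG-rich and CpG-poor promoters, using an observed/expected CpG ratio of 0.6 as the boundary. Any power calculation should use the real V values from your regions.

After that, tag retained sites where (N − V)/N is above 0.10 and see whether your conclusions hold without them. Plenty get tagged through bad luck, but as a set they can be shakier.

If you can find matching bisulfite data, look at missing, tagged and untagged sites individually, because checking just the overlap skips the casualties. Those seem to skew unmethylated, which could make your islands look more methylated than they are.

If you lose too much, test a gentler cutoff or another caller, but don't assume that turning filtering off is harmless. Recount whenever you change the model, chemistry or strand handling.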